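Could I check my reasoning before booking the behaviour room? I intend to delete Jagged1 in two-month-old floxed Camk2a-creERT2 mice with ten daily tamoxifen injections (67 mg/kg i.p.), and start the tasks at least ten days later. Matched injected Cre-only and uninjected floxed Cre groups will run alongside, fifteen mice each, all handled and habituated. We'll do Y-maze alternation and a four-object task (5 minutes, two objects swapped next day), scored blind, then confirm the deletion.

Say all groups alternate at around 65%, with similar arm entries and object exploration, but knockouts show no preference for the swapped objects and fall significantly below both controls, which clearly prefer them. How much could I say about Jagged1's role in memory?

Let's draw the three groups and ask what else could produce this pattern. Tamoxifen can have lingering behavioural effects, and ten days may not remove them all. But our Cre-only mice receive the same injections and carry the same activated recombinase, and they clearly prefer the swapped objects. For tamoxifen to explain the deficit, it would have to abolish that preference in one injected group while sparing the other, which is unlikely. The uninjected floxed Cre group likewise shows that the floxed allele and any leaky recombination are insufficient.

Next, could the knockouts simply be sluggish, anxious or uninterested? An effect large enough to erase the preference should show up in arm entries or object exploration, and both are similar. Normal alternation also suggests that they still favour less recently visited places.

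Finally, we should watch the scope. The two tasks differ in content as well as delay, and swapping objects tests memory for which object was where. We therefore cannot attribute the dissociation purely to elapsed time.

With deletion confirmed, we can say that Jagged1 in adult Camk2a-expressing neurons, chiefly forebrain excitatory cells, is needed for normal 24-hour object-place memory in this task, while working memory as measured by alternation is spared. We cannot yet separate encoding from consolidation or retrieval, or assign the effect specifically to the hippocampus or Notch signalling. The design supports that conclusion, so go ahead and book the room.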